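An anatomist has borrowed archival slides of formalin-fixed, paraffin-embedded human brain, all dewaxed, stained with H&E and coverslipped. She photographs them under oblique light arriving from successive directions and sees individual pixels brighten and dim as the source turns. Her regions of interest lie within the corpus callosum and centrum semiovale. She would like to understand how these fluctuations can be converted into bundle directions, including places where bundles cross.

The signal begins with refractive index differences, so first ask whether the preparation leaves enough contrast. This becomes a concern in gray matter, where xylene dewaxing drops orientations into noise and staining recovers only some. That is the reason for scanning cortex in paraffin. Both of her regions are white matter, however, which remains measurable after dewaxing and staining. She can use the slides as they are.

1. An elongated structure scatters light mainly at right angles to its length. A bundle at in-plane angle θ therefore appears brightest when the source lies at θ − 90° or θ + 90°. To capture both peaks, illuminate at about 45° and sample the entire circle every 10–15°.

2. Dust and scratches also redirect light, so clean the glass and avoid damaged areas. Saturation flattens peaks, and changing exposure distorts their shape. Choose an unsaturated exposure on the stained slide and keep it throughout the rotation.

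3. The recorded intensity is approximately I(φ) = L(φ)S(φ), where L is the illumination at that pixel and S is the tissue's response. A blurred, normalized diffuser image D(φ) estimates L at each angle. Thus I(φ)/D(φ) is proportional to S(φ).

4. Find peaks φ₁ and φ₂ about 180° apart in this corrected profile. Averaging cancels their opposite 90° offsets, leaving θ = (φ₁ + φ₂)/2, modulo 180°. For example, peaks at 40° and 220° would imply a bundle at 130°.

5. Crossing bundles each contribute their own peaks. Apply the formula separately to every pair, expecting multiple pairs in parts of the centrum semiovale.

6. Real bundles extend across many pixels, so check that directions are locally coherent and follow the known course of the callosum.

The resulting map describes oriented structures within the section plane and does not by itself identify them as axons. No new sections are needed.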